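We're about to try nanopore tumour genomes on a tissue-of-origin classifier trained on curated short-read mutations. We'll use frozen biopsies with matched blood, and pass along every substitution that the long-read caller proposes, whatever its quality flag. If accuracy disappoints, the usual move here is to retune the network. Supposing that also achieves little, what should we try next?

You are changing the measuring instrument and keeping its doubtful readings. Instruments tend to stumble repeatedly in the same circumstances, and such errors probably mislead a model more than random ones because they point the same way in every sample.

Your caller could thus stamp one false pattern on all the biopsies. Retuning would leave it there, and you might abandon nanopore unnecessarily.

In whole-genome classification, eliminating one context-specific false substitution can close about four-fifths of the gap between unfiltered and filtered calls. Whether that carries over to nanopore is uncertain, but check before retuning. Fix the model and score both call sets. Find classes overrepresented in failed calls across unrelated cancers, paying attention to single-base repeats, and delete each separately. A dominant artefact should give back most of the gap, in held-out biopsies too. Then use full filtering for predictions, and investigate any remaining shortfall separately.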